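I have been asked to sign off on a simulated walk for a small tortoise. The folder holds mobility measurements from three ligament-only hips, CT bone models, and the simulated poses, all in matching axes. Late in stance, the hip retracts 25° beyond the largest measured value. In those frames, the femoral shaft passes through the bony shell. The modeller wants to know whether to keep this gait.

Would a living tortoise simply move farther than these three hips did? That question matters when a limit reflects soft tissue, cautious loading or the few individuals sampled. In such cases, an overshoot of this order would send me looking for recordings of live animals before ruling anything out.

Here, though, the femur goes through the shell. Neither slacker ligaments nor a harder push would let two bones occupy the same space. I will reject the gait as it stands, mark the offending frames, and request a rerun with bone contact enforced.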